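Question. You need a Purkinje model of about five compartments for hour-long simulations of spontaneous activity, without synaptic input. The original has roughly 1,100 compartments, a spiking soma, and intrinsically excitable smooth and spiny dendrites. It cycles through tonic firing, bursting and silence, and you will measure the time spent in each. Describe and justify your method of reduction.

Model answer. Losing the locations of synapses is the familiar cost of reduction, but this cell receives no input. What matters is that its output arises from two excitable sites some way apart. Pooling branches draws such sites together, and compensating for lost membrane does not separate them again, so a state that needs their separation may be lost.

In this cell, close coupling probably lets the soma overcome the potassium current restraining dendritic spikes. Time in tonic firing would wrongly fall to zero, and additional dendritic load would not restore it.

The design must therefore supply distance. Leave the soma intact and form three successive dendritic cylinders, each of radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Spend the fifth compartment on an active coupler between soma and chain, provisionally 400 µm long and 3 µm across. Give it and its neighbour smooth-dendrite capacitance, and the distal pair spiny-dendrite capacitance. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by original over reduced dendritic area.

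Tune the coupler at the chosen axial resistivity, revising that factor as you go. Immediate bursting calls for more length, whereas absent bursting calls for trials in both directions. Stop when somatic and dendritic voltages agree with the original in all three states.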